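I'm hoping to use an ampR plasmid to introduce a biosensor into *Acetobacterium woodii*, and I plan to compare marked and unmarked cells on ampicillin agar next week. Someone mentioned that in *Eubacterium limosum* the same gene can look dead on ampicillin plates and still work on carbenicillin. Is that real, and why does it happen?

Yes, it is real. With strongly expressed, plasmid-borne ampR, *E. limosum* ATCC 8486 grows selectively on anoxic reinforced clostridial agar containing about 15–25 µg/ml carbenicillin, although ampicillin plates can fail. What makes the two drugs differ remains a puzzle.

Your species may respond differently, so measure its own limits. Spot both strains on each drug at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, looking for doses where only marked cells grow. Coarser steps can hide so slim a margin. Put carbenicillin into next week's experiment.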